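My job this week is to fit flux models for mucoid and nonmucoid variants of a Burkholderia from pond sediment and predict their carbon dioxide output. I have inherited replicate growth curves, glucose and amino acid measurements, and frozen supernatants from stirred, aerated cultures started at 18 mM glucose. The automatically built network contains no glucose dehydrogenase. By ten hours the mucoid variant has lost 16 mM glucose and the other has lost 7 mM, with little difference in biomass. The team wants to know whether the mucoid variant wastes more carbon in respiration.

The prediction hangs on the uptake constraint. If I enter glucose loss, the model must dispose of that carbon and will probably call it carbon dioxide. Yet it could still be in the broth as gluconate. The network only reflects the annotation, and Burkholderia with no assigned dehydrogenase can hold anything from about a third to most of their glucose in that form for later use. The evidence is too limited, and variants differ too much, for me to borrow a fraction.

I will have the starting medium and supernatants analysed by proton NMR with an internal standard, especially around glucose depletion. I will define S as glucose plus gluconate plus any 2-ketogluconate, in mM, and calculate carbon consumed as 6 × [S(0) − S(t)] mmol/L. Each interval's consumption, divided by its duration and mean biomass, becomes my constraint. I will fit gluconate accumulation and reuse separately if they appear, include amino acid uptake, and check that the biomass is plausible.

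For now, 96 and 42 mmol/L are only ceilings on sugar carbon consumed, and they cannot tell me which variant respires more.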